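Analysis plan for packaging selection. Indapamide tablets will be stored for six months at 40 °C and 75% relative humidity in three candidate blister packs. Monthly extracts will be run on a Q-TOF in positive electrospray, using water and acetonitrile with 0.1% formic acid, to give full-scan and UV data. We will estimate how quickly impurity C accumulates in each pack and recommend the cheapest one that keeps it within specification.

Every run will be extracted at both m/z 147.0917 and 149.1073 (±0.003 Da). Impurity C may appear mainly at the lower mass, so following only its calculated [M+H]⁺ could make a poor pack look protective. A freshly dissolved standard will determine which ion we quantify, and we will confirm that the ion ratio holds across concentrations and run order. Because the protonated aminoindole degradant also gives 147.0917, only the peak at the standard's retention time will enter the accumulation rates used to choose the pack.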